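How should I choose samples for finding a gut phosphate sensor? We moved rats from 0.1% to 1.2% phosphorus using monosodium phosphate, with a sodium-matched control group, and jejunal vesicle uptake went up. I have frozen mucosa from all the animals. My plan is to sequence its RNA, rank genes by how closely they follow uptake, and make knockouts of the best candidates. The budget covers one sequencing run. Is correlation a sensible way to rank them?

Ranking genes against uptake is the standard move, but here it would collect responses to acid along with responses to phosphate. Monosodium phosphate acidifies food, and your supplement supplies on the order of 280 mmol of acid per kilogram. Matching sodium does nothing about that. No ranking statistic can separate two things that always changed together, so you might spend a year knocking out an acid-response gene.

Even the increase you want to explain is in doubt, because it has not been reproduced using pH-matched diets. That evidence is slim, other groups get mixed results, and acidity has not been proved responsible. Settle it in your own rats before sequencing.

First, make a second high-phosphate diet from mixed salts. The dibasic share, in moles, is 1/(1 + 10^(pKa − pH)), with an effective pKa around 7. To reach 1.2% phosphorus at pH 7.2, try 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. Suspend this food and your base in water under identical conditions, measure pH, and adjust until they coincide.

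Next, feed the base, your existing diet and the new one in parallel. Balance both sodium and potassium, or add controls for them, as the mixture is worth close to 2% dietary potassium. Take urine pH and blood bicarbonate to see whether the animals' acid loads really match. Hold meal times and time to sampling constant, and calculate the phosphorus actually eaten on the switch day.

Then confirm that phosphate feeding has raised urinary phosphate and suppressed renal uptake. Measure jejunal uptake directly, since transporter expression may not reflect it, and freeze fresh mucosa.

If both high diets raise uptake, phosphate is supported, and genes responding to both are your best candidates. If only the existing diet does, you have a formulation effect, and the sensor search should use the matched diet against the base. Label your current samples as a monosodium phosphate treatment.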